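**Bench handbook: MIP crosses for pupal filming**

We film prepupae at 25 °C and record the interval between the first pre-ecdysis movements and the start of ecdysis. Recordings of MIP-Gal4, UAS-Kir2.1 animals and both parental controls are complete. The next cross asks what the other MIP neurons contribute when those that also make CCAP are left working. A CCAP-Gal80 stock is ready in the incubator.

These intervals depend on CCAP neurons in abdominal neuromeres 1–4, which escape silencing only if their Gal80 is sufficient for their Gal4. A matching gene name cannot guarantee that.

1. Use Pburs-Gal80 or Burs-Gal80. These cells also make bursicon, and both lines suppress MIP-Gal4 there, whereas CCAP-Gal80 leaves it partly active.
2. Add UAS-mCD8-GFP and confirm that the cells are CCAP-positive and GFP-negative at filming age, because this preference rests on qualitative larval staining.
3. Inspect neuromeres 8–9 separately, because their CCAP/MIP cells are mapped as lacking bursicon and should remain silenced.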